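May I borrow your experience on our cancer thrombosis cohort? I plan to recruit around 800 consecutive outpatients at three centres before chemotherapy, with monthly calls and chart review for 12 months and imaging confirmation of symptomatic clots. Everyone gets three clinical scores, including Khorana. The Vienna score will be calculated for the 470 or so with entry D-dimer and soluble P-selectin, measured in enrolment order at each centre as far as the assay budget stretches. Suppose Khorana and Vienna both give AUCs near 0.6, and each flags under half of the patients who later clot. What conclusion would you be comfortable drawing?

Let's imagine our conclusion proved wrong despite complete follow-up and properly confirmed clots. Working backwards, one step those checks can't see is who received biomarker testing. To distort Vienna's performance, selection would have to favour patients in whom it works unusually badly. Here, enrolment order and budget decide, before outcomes are known. We would need a substantial shift in case mix over time or between centres, which is unlikely to explain the result. Calculating Khorana in the same 470 keeps the comparison fair.

We could also be misled if high scorers received anticoagulants or died before they could clot. Prophylaxis would have to be common and concentrated in that group to make a good score look this weak, and it is not routine for most outpatients. Our chart review can establish its use, and we can treat death as a competing event.

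Then we size the precision. Assuming roughly 6 to 10% develop clots, we get about 30 to 45 events in the subset and an AUC uncertainty of roughly 0.1 either way. That argues against strong discrimination but leaves room for a modest difference between scores.

We can comfortably conclude that both scores discriminate poorly for symptomatic thrombosis over 12 months in this population and, at the chosen thresholds, miss most patients who later clot. Prophylaxis restricted to those flagged would therefore leave most eventual cases uncovered. The biomarkers show no evident improvement, although we haven't proved the scores equivalent.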